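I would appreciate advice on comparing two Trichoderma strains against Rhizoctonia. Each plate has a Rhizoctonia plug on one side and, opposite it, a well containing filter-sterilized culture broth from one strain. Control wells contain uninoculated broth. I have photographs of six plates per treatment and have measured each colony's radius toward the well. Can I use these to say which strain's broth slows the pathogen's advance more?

Your broth was filter-sterilized, so no Trichoderma is growing on these plates. Photographs can understate colonization when a living antagonist thickens over a colony or slips beneath it, and that calls for whole-colony harvest and absolute qPCR. Here nothing can invade, and the radius measures the advance you care about.

Go ahead and calculate inhibition for each plate as 100 × (mean control radius − treated radius)/mean control radius. Compare the two broths with plates as replicates, and give a confidence interval for the difference.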